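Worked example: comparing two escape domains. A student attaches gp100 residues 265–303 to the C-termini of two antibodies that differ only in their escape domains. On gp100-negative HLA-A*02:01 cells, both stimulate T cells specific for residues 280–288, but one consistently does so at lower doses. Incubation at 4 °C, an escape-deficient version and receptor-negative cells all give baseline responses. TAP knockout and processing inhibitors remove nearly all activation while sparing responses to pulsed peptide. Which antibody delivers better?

The antibody that works at lower doses is the better delivery candidate. Such a reading can fail when a fusion ends exactly at the epitope's C-terminal anchor, because that molecule can occupy surface MHC-I directly from the medium. T cells then respond whether or not anything has reached the cytosol.

Here the epitope ends at residue 288 and the fusion continues to 303. Those 15 native residues block direct loading and must be removed before presentation. The tail is also longer than the one to six residues that risk poor processing. The silent cold incubation and the other controls agree with a cytosolic route, so the construct needs no redesign.

The student should proceed with an ordinary dose-response comparison. She subtracts baseline, fits a curve for each antibody in each independent experiment, and compares the concentrations needed to reach the same response. She reports their ratio with a confidence interval as relative delivery potency, remembering that T cell activation does not count the molecules delivered.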